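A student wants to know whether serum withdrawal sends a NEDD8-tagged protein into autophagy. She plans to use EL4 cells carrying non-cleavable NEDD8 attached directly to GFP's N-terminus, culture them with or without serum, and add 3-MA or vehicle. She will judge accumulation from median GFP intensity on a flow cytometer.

1. Would unchanged fluorescence exclude autophagy?

No. This fusion is dim in EL4 cells, where 3-MA increases the protein without detectably increasing fluorescence.

2. What should she build instead?

She should separate NEDD8 and GFP with SIINFEKL, which boosts the fluorescence response to ubiquitination blockade and retains fast degradation.

3. When can she trust flow?

She can once intact fusion accumulates under MLN7243 and fluorescence gained per blotted protein gained matches a known fluorescent, ubiquitination-dependent unstable GFP. That doesn't guarantee sensitivity to 3-MA, so she should blot every negative.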